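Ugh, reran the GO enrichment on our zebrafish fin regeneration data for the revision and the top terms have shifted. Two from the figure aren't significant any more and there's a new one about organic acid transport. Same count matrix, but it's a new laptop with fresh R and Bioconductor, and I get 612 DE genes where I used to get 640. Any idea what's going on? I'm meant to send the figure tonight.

Most likely the fresh install changed both your DE package and your GO annotations. Annotation updates can shift terms, but the drop from 640 to 612 happens upstream of GO, so look at package versions and defaults first, then at gene ID mapping if you filter on it before counting.

The quickest test is to run the old 640 genes, if you saved them, through the new enrichment with the same background. If the old terms return, the gene list is responsible. If they don't, the annotations or enrichment software have changed. Also compare the two DE tables. Near-identical fold changes, with the lost genes sitting around your cutoff, mean ordinary version drift. Larger differences mean you should check sample order, design formula, reference level and filtering.

For tonight, if the old laptop or saved results are available, make the figure from those and report the original versions. Otherwise, once those checks pass, use the new run throughout, update the gene counts and text, and tell the editor. Rebuilding the old Bioconductor release in Docker is possible, but could eat your evening.

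Either way, look at the adjusted p-values of the two lost terms and soften any claim that depends on them. I wouldn't build anything on organic acid transport until you've looked at the genes behind it. If they're mostly glutamate receptors (gria, grik, grin), the term may be an artefact, since some GO releases wrongly place these ion channels under amino acid transporters. Save sessionInfo() with the figure, and run renv::snapshot() once it's sent.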